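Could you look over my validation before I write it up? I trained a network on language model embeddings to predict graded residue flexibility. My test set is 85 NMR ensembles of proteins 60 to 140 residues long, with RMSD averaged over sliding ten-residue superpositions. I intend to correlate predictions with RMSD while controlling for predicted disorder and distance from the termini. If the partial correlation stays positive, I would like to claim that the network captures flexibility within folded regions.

A program that only detects loops would pass that test. Loops inside folded regions usually vary more than helices and strands, and neither of your controls removes that pattern.

Let a different comparison decide the claim. Predict secondary structure from each sequence and set helix to 1, strand to 2 and coil to 3. Avoid assignments from the coordinates, which your network never sees. Within each protein, calculate Spearman's ρ against RMSD for both methods, averaging tied ranks, and take d = ρ(network) − ρ(rule). Report both median correlations, median d and a Wilcoxon signed-rank test on the 85 differences. Claim added skill only if d is significantly shifted above zero. Even established disorder and B-factor predictors can miss this bar. If you keep the partial correlation, add secondary structure as a covariate.

Then give readers a realistic upper reference by running CABSflex on one model per protein and scoring it identically. Expect roughly 0.7, though that figure rests on limited evidence, so prefer your own result. Success would demonstrate better ranking of ensemble variability, while amplitudes and timescales would need data such as relaxation measurements.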